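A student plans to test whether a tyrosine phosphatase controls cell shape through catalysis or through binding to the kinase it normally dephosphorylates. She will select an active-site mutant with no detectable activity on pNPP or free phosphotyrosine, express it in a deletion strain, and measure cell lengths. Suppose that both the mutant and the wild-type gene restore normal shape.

**Does this show that catalysis is dispensable?**

It does not. Mutants that fail on artificial substrates can still act on their natural target. Php1 H64A, for example, dephosphorylates the kinase Ptk1 about as completely as wild type in an endpoint assay in vitro. Her mutant might likewise retain activity and rescue through it.

**What should she measure?**

She should incubate the mutant with its phosphorylated partner, using 5 µg of each for two hours under conditions already shown to work for wild type. She needs wild-type and no-enzyme reactions beside it. After immunoblotting, she divides phosphotyrosine by total partner in each lane, then divides by that ratio in the no-enzyme lane. This is the fraction of phosphate remaining.

**How should she act on the answer?**

If the mutant's fraction stays near one while wild type's falls, she can take the rescue as evidence for a noncatalytic role. If the mutant removes phosphate, she should reject it, screen several other active-site substitutions, and repeat the complementation with one that leaves the partner phosphorylated.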